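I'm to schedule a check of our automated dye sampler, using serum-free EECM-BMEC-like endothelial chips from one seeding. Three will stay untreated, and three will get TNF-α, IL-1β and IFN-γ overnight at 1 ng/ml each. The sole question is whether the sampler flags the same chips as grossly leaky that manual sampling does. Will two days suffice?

Batch variation is the obvious worry, but these chips share a seeding. More striking is the heavy exposure, since killing a preparation can imitate a specific response. Plant embryos that die on an auxin synthesis inhibitor, for instance, appear developmentally blocked. These monolayers shed cells at just 50 to 100 pg/ml, so I expect holes. To study activation, I would titrate from 1 pg/ml, verify coverage and probably settle near 10.

But injury misleads only if I attribute the leak to something else. I'm comparing two ways of detecting it, and dye passing through a hole serves perfectly well. I need no titration, so two days it is: dose at 1 ng/ml on the first and sample on the second.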